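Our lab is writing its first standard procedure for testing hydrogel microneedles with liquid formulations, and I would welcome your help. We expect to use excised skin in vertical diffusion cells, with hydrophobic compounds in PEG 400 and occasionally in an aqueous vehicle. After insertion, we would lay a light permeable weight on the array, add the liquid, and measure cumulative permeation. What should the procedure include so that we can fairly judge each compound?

Include a test of the restraint and an inspection of every cell. A light, unsecured weight under PEG 400 can leave some arrays astray and unswollen, making a deliverable compound look unreliable. The needles may back out before they swell, or they may fail to pierce the skin adequately at the start.

For the test, insert arrays identically into two groups of several cells. Give one group your weight. In the other, fit a 0.5 mm spacer ring to accommodate swelling, put a rigid open grid over the array, and clamp it between the skin and the donor compartment before filling. Most arrays last 24 hours in place this way, though other fixings might serve equally well. Repeat the test when you change hydrogel, vehicle or skin.

For the inspection, require the operator to confirm that the needles are embedded. Swelling is insufficient evidence with your aqueous vehicle, since water swells the hydrogel anyway. Never score a loose array's zero against a compound. Write the weight into the procedure if it holds every array, and otherwise specify the grid if it performs more reliably.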